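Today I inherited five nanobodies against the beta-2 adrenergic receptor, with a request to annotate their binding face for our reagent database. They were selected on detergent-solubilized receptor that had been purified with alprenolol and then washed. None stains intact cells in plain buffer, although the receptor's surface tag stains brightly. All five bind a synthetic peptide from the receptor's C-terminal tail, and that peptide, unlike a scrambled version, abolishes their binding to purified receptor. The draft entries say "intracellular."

The tail peptide is what settles this for me. The C terminus of this receptor lies in the cytoplasm, and a piece of it both binds the clones and competes away their binding to the whole protein. I therefore have positive evidence for where the epitope sits.

Blank cell staining after a purification involving alprenolol would otherwise make me pause. Nanobodies that enter the extracellular pocket can depend on contacts with a bound drug, even when they were selected on supposedly empty receptor. With unmapped clones, I would restain with the purification compound and several other ligands before naming a face.

These five recognize a free peptide that has no pocket and holds no drug. Their failure on intact cells is just what I would expect with a membrane in the way, and adding alprenolol would not carry them across it.

I'll approve "intracellular, C-terminal tail" and cite the peptide competition. Then I'll do our routine stain of fixed, permeabilized cells alongside receptor-negative controls, so that users know whether the clones work in that application.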